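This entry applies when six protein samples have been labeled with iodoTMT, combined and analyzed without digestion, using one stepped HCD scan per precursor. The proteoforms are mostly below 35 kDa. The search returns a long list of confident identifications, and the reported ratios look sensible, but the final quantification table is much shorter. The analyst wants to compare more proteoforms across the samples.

**Likely cause.** Collision energies that sequence an intact proteoform are often too low to free its reporters. With HCD stepped at 30/40/50%, roughly three quarters of cysteine-containing identifications may lack a full set. Accurate ratios among the remainder do not rule this out.

**Check.** Set aside cysteine-free proteoforms, which carry no tag. Calculate the fraction of the rest that show all six reporters. This is your completeness.

**Remedy.** Fragment each precursor twice, with 25% CID to identify it and 80% HCD to quantify it. Retain only cysteine-containing proteoforms with every channel present. Judge the change by the number quantified, which can nearly double even as identifications drop by about 30%.

**What to expect.** Completeness will probably reach only about 0.6. Forecast the quantified count as identifications × cysteine-containing fraction × completeness.

**Limits.** These normalized energies rest on narrow evidence, mainly from bacterial lysate on one Orbitrap Tribrid. Measure completeness in a short run on your own system before committing the remaining sample.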